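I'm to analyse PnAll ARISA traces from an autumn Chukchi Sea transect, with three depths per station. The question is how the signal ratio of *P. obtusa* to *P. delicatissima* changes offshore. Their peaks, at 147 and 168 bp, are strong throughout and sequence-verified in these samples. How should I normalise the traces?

Dividing by total in-range signal would let one primer pair define a group in a flora where it isn't exclusive. Whenever outsiders share a marker, they pad the total. Here that may well happen, since PnAll amplifies *Fragilariopsis oceanica* at 190 bp, and unidentified peaks may be other polar genera. For richness or shares of the genus, I'd have to classify every peak first.

But the padding matters only if the total survives into my answer. If outsiders supply a fraction f, both species' shares are multiplied by 1 − f, which cancels in their ratio. I'll normalise to total signal as usual, divide the 147 bp value by the 168 bp value, and plot that against distance offshore.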